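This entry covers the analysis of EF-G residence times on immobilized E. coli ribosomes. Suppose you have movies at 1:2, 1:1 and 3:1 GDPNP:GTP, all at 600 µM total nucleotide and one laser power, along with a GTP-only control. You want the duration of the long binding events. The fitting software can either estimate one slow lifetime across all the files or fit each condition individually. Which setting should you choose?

Start with individual fits. Raising the GDPNP share can prolong EF-G stalls severalfold, likely because the bound factor escapes by slowly trading analog for GTP. A global lifetime would conceal that change behind one precise-looking number.

1. Measure the bleaching lifetime and censor truncated events. Bleaching clips long dwells and can make different conditions look alike.
2. Fit two exponentials to each condition by maximum likelihood. Leave the slow lifetime and its fraction free, because both can change.
3. Select two well-separated ratios with plenty of stalls, such as 1:2 and 3:1. Sparse stalls can blend into the tail of normal release and could exaggerate a trend.
4. Fix the normal-release components from the control, then compare shared and separate stall lifetimes. This checks whether a shift comes from the fitting.
5. Record both nucleotide concentrations with each lifetime, so that others can reproduce it.
6. Choose the global setting, within the tested range, only if it fits well and its lifetime is far shorter than the bleaching lifetime. If the lifetime climbs with the ratio, keep the individual values and record longer movies.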